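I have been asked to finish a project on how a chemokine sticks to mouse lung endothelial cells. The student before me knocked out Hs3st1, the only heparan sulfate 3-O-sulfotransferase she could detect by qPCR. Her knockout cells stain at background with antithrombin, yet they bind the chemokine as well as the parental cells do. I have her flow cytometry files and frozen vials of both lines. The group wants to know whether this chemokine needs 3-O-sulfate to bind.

Most people would put the three results in one figure and answer no, and that was my first thought too. But I would be wrong to rule out 3-O-sulfation. Antithrombin recognizes only certain 3-O-sulfated motifs, and an undetectable transcript does not guarantee an absent product. Both checks can miss the same material, so a knockout can pass them while keeping most of its 3-O-sulfated heparan sulfate (HS). The evidence for that is thin, and I need to measure what remains in these mouse cells.

1. I will digest about four million cells per genotype with protease, add a carbon-13-labeled recovery standard, purify the HS by anion exchange, and desalt it.
2. I will add carbon-13-labeled 3-O-sulfated oligosaccharide standards covering several motifs, digest with heparin lyases I and II, and then add labeled disaccharide standards.
3. I will derivatize with 2-aminoacridone and quantify disaccharides and tetrasaccharides by LC-MS/MS. The tetrasaccharides matter most, because many 3-O-sulfated sites survive in that form and routine analysis misses them.
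4. I will multiply each native-to-standard peak area ratio by the amount of standard, then compare each 3-O-sulfated species and their sum between genotypes. I will also check recovery and any shifts in N-, 2-O- and 6-O-sulfation. Structures outside my panel stay unmeasured.

For the wider question, I will first use heparinase to see whether binding needs HS at all. If it does, I will compete binding with synthetic oligosaccharides differing only by a 3-O-sulfate, remembering that charge alone could explain a preference. Blocking with antithrombin would repeat the stain's blind spot. Any knockout effect that emerges will need rescue with active versus catalytically inactive enzyme.

Today I can tell the group only that binding does not require Hs3st1-dependent, antithrombin-binding HS. Other 3-O-sulfated structures remain untested.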